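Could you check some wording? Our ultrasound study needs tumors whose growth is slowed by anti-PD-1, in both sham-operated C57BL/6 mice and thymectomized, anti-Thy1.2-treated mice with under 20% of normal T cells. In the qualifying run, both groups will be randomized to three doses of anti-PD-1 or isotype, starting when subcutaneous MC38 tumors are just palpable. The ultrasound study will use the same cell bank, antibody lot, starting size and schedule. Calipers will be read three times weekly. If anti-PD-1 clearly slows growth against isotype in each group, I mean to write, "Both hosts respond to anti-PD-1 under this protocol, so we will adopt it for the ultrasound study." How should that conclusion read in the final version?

The calipers will show that tumors enlarge more slowly with anti-PD-1 than with isotype, and the sentence claims a response in each host under one protocol. My first hesitation is that a response in mice with so few T cells sounds surprising. Yet under 20% is not zero. Surviving cells can expand and concentrate in a tumor, and other immune cells may contribute. I couldn't call the effect independent of T cells, but the sentence doesn't, and the stated requirement is only that growth be slowed.

Could the comparison itself mislead me? MC38 may grow faster in depleted mice, and surgery or anti-Thy1.2 may have effects of its own, but each host has its own randomized isotype control. The hosts aren't pooled, so a strong response in the sham group cannot carry the other. Nor does saying that both respond imply that they respond equally.

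Just-palpable tumors are hard to measure, and some might never establish. Randomization spreads that across arms, though, and a clear separation over repeated readings is unlikely to come from early measurement error. Immune infiltration can add to caliper volume, but that would tend to hide a benefit.

That leaves whether the result will carry forward. Treating so early may produce an effect that larger, established tumors would not show, and MC38 stocks can differ in sensitivity. Those would be real concerns if the ultrasound study started later or used other cells. It keeps the cell bank, antibody lot, starting size and schedule, so the qualifying run tests the conditions that will be used, and the wording already confines itself to them.

Given clear slowing in each group, I am confident the conclusion can stand as written: "Both hosts respond to anti-PD-1 under this protocol, so we will adopt it for the ultrasound study."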